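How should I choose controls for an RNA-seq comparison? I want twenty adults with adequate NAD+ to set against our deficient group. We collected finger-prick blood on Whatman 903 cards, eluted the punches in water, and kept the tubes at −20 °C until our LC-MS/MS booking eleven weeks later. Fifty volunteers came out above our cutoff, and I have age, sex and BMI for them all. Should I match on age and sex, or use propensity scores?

Before matching, confirm that those fifty really have adequate NAD+. Although it declines on cards, it can climb roughly 1.5- to 2.7-fold in water eluates at −20 °C, probably because enzymes survive. Some of your controls could therefore be deficient, and the increase is too variable to divide out. Collect again on guanidinium-coated cards, refrigerate them and elute promptly. Either run the eluates at once or add two volumes of acetonitrile before freezing, then match using the new results. The evidence is limited, so check fresh against frozen aliquots yourself.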